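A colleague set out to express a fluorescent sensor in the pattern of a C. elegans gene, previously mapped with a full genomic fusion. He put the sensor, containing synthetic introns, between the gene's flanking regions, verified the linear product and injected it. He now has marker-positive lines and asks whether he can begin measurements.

He should inspect the target tissue first, because his design dropped the native introns. Some genes need them: the glb-12 flanks give somatic gonad expression only in their presence, and synthetic introns are no replacement. If signal is missing, he should amplify all the native introns as short, purified fragments and reinject, using 2–6 ng/µL of each with 50 ng/µL sensor and his marker. No recloning is needed. This fix rests on one gene, so he should compare several new lines with his originals and the genomic fusion.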